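A hasty reader of a cell lineage analysis might conclude that a clone doubles remarkably fast. Yet freezing a roughly clustered family tree and re-estimating only its dates can greatly inflate growth. Possibly, misplaced cells that the model cannot move force it to crowd divisions near the start. Cell counts provide an outside check.

The general danger is that a mistake in a locked structure reappears as a believable number elsewhere.

**Worked case**

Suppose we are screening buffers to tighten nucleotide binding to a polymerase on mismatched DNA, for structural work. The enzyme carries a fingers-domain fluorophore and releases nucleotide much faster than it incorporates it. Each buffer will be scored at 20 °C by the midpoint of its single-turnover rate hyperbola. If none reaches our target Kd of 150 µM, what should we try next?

Every score rests on the same unexamined reaction scheme. Like the frozen tree, it cannot rearrange itself, so the midpoint must accommodate any acceleration that continues after the active site is full. We might then discard buffers that already meet the target. Unlike the tree, however, the scheme cannot usefully be freed on the existing data, because a hyperbola already fits them. A different observable is needed.

Rapid release does not guarantee that the midpoint equals the net Kd. On limited evidence, it can be about four- to thirteenfold larger, possibly because a weakly associated second nucleotide makes chemistry faster. Before widening the screen, titrate fluorescence in the best buffers, using excess dideoxy-terminated DNA and starting at a few micromolar nucleotide. The missing hydroxyl may account for some of any difference, so collect stopped-flow traces with both primer types. Fit them alongside the titrations and product time courses, and judge each buffer by its net Kd.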